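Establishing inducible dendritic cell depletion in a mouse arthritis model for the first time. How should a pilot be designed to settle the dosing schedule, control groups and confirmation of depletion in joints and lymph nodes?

I'd use zDC-DTR (Zbtb46-DTR) bone marrow chimeras, rested for eight weeks. CD11c-DTR chimeras are a workable alternative, but also lose some macrophages. Both lines need chimeras because diphtheria toxin (DT) can kill intact mice. On C57BL/6, methylated BSA arthritis gives predictable onset and involves T cell priming.

1. Find the dose. Compare PBS with 10 and 20 ng/g DT intraperitoneally (4 and 8 ng/g for CD11c-DTR), harvesting three mice per group at 24 hours. Use single-use aliquots from one lot.

2. Set the interval. At the lowest dose giving about 90% depletion, check recovery at 48 and 72 hours. Expect to maintain with 4 to 8 ng/g every two days.

3. Test that schedule in arthritis, since inflammation speeds replenishment. Start a day before immunisation to study priming, or before joint challenge for the effector phase. Compare DTR chimeras given DT, DTR chimeras given PBS and wild-type marrow chimeras given DT, with four or five each, tracking weight and swelling.

4. Confirm depletion just before a dose is due. Digest synovium and draining nodes with collagenase and DNase, then use beads to count live CD45+ CD64-negative CD11c+ MHCII+ CD26+ cells, split into XCR1+ cDC1s and CD11b+ cDC2s. Avoid cracking bones, which releases marrow, and pool joints if counts are low.

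Count macrophages, monocytes and neutrophils too, because DC depletion causes neutrophilia that can itself alter arthritis. If you use CD11c-DTR, also count CD64+ inflammatory DCs separately. With repeated dosing they can rise enough in inflamed lung to keep total CD11c+ MHCII+ counts from falling, though joints may differ.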